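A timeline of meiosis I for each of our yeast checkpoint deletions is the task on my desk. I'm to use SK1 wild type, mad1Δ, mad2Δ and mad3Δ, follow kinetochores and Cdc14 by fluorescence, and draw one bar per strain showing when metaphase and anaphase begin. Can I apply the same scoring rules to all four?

I can't trust Cdc14 equally in all four. In this division, mad1Δ and mad2Δ often release it before kinetochore splitting, while wild type and mad3Δ keep the order. I'll graph each cell's release time minus splitting time to expose negatives.

Reclustering to splitting gets its own segment, since those two mutants are slow there despite shorter totals.

I'll mark mad2Δ anaphase by bulk Rec8 loss in a Rec8-GFP sister strain. That marker is unproven in mad1Δ, so I'll adopt it there after confirming that loss follows splitting and matches poleward kinetochore separation.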